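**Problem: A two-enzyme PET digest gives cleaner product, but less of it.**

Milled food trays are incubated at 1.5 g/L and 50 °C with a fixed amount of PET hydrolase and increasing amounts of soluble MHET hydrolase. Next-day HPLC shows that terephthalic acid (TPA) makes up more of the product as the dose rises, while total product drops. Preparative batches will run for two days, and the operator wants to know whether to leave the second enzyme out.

A dose curve from such a digest depends on when it was sampled. Even a little free MHET hydrolase can hinder depolymerization immediately, whereas clearing inhibitory MHET helps only once MHET would have built up. A decline at 24 hours can therefore become an intermediate optimum near 48.

**Action:** Hold the PET hydrolase constant and add 0, 1/6, 1/3, 1/2 and 1 molar equivalent of MHET hydrolase. Sample at 12, 24, 36 and 48 hours, and later if the curves are still closing. Calculate conversion as 192.2 g/mol × total moles of TPA, MHET and the diester BHET ÷ starting grams of PET. Divide by the zero-dose conversion at the same hour. Values below one mean net interference, however clean the product. Select the dose at your harvest time, and repeat the series to confirm it.

**Limits:** Reports vary between laboratories, and the timing may shift with the enzyme pair or solids loading. Check under your own batch conditions before dropping the enzyme.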